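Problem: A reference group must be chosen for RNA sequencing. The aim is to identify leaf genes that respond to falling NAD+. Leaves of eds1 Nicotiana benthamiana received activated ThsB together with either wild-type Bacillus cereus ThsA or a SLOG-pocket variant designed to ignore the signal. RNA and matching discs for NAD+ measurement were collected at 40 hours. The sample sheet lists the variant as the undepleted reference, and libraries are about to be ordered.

Use catalytically dead ThsA N112A plus activated ThsB as the undepleted reference, even if that means infiltrating again. The SLOG domain appears to suppress the NADase in addition to detecting signal, so pocket variants can consume NAD+ unprompted and later kill the leaf. If both groups are depleted, the genes you want will cancel out of the comparison.

Before ordering libraries, express the variant and wild type without ThsB, alongside N112A and empty vector. Measure NAD+ and protein at 40 hours, and keep some patches until day six, because early healthy appearance proves little. A variant that depletes more than wild type at similar abundance is autoactive. Adding N112A to it should abolish both depletion and death.

Collect all sequencing groups in one batch, including wild-type ThsA with catalytically dead ThsB to represent basal activity. Verify their NAD+ levels first.

The evidence for this behavior comes from one ThsA overexpressed in one plant species, so measure your own variant instead of applying a correction factor.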